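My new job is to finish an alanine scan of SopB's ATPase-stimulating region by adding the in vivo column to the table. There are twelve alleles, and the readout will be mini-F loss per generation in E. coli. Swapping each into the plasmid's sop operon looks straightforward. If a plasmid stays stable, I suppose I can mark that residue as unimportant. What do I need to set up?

I need two columns, because a stable plasmid won't clear a residue. SopB variants that stimulate SopA poorly look close to normal at the native locus. They raise loss hundreds of times when sopAB sits on a separate plasmid making about ten times the usual protein, and there they sort according to their biochemical defects.

Besides the swaps, then, I'll clone each sopAB with its Shine-Dalgarno sequence into low-copy pSC101 under the lac promoter. The plasmid I score will be a mini-F with sopC, minus sopAB and functional ccdB. My K-12 host must lack LacI, or lower expression will narrow the window.

Starters get both antibiotics. Then I'll drop mini-F selection and grow at 37°C in M9 with 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine, plating on LB over time and replicating onto selective plates. I need at least three runs, wild-type, partition-free and native-locus controls, and a SopA blot.

I'll label the swap column as natural plasmid stability and use the two-plasmid column to rank how much each substitution weakens SopB.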